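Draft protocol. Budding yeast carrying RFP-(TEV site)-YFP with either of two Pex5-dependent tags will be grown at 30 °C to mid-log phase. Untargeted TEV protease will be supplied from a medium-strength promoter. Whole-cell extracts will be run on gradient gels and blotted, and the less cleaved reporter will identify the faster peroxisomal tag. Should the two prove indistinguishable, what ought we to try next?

Comments. The draft infers the order of two events from a product that could be made in either order. Unless transport separates substrate from enzyme, cleavage can follow it as well as precede it, and machinery that imports intact complexes guarantees no such separation.

The protease is probably carried into peroxisomes by the reporter itself. A tie could therefore mask something like a tenfold advantage in import before cleavage, and further blots with other promoters may well tie again. The useful record is the fate of RFP, which can't be targeted once it has lost its tag but stays inside if already imported. I would proceed as follows.

1. Keep the reporter promoter, and use protease promoters covering about a hundredfold range, plus an empty vector.
2. Collect confocal images, confirming yellow puncta in every strain and red puncta with the empty vector.
3. Select one protease level giving measurable cytosolic and punctate RFP for both tags.
4. Define peroxisomes by YFP and obtain B, their mean RFP brightness over that of the cytosol, both corrected for background.
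5. Estimate import before cleavage as f = Bv/(Bv + 1 − v), taking the peroxisomal volume fraction v as about 0.0085, and choose the tag with the larger f.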